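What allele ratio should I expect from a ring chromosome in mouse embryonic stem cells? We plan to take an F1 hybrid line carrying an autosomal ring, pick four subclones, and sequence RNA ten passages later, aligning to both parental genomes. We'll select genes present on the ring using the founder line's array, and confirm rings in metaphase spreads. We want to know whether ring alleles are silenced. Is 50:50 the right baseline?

Best answer: Reference mapping bias is what people usually raise, but aligning to both genomes deals with that. Notice instead that your baseline assumes that every descendant still holds what the founder held. If a structure is passed on imperfectly, a bulk sample becomes a mixture of versions, and seeing that the structure is present won't tell you which versions you have.

Human iPSCs show this problem. Their rings can lose or rearrange large segments even when the source cells are stable and all metaphases contain a ring, probably because sister chromatid exchange yields rings that break in mitosis. I can only suspect the same in mouse cells. If it happens, missing alleles will produce no reads, and you will score them as silenced.

Expect 50:50, apart from ordinary strain effects and imprinting, only where both alleles are still present equally. The founder's array and your spreads can't establish that, so measure each subclone at the passage you sequence.

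Split every harvest, and run its DNA on a copy-number array with SNP probes that distinguish the strains. After calibrating on known regions, turn each segment's log2 ratio L into C = 2 × 2^L. For a simple loss from the ring, the affected cell fraction is f = 2 − C, and the expected ring allele fraction is (1 − f)/(2 − f). Loss in half the cells thus predicts one third, with no silencing at all. Check heterozygosity too, because two copies could both be the normal homologue. Claim silencing only where the ring's share of the RNA falls below what the matched DNA and the usual strain bias predict.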